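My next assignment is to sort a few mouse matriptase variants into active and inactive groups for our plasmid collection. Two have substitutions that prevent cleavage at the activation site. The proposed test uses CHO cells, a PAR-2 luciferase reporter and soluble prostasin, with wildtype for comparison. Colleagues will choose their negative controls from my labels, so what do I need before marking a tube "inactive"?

Those two variants still have their catalytic residues, so a flat reading won't be enough. In HEK293 cells, uncleavable R614Q matriptase ignores soluble prostasin that stimulates wildtype, but it signals with coexpressed active, membrane-anchored prostasin and HAI-1. It isn't established that this carries over to my variants or to CHO cells. I can't assume they're exempt, so coexpression will be my default.

I'll start from the HEK293 recipe for 24-well plates: 100 ng per well each of full-length active prostasin, matriptase, HAI-1 and PAR-2 plasmids, together with 50 ng of serum response element firefly and 20 ng of Renilla reporters. I'll check that catalytically dead matriptase, inactive prostasin and either protease alone stay near background in my cells.

The soluble treatment can share that plate, with equal HAI-1 and matching wells without matriptase for each arm. If a variant responds only to cotransfected prostasin, the proposed test is overlooking real activity. Any variant that signals above its controls in either arm goes in the active box.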